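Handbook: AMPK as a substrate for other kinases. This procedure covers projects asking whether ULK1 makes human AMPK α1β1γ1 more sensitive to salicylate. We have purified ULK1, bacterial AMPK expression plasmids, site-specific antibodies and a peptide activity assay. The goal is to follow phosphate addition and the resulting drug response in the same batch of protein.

1. Express α1-C176S complexes in E. coli. Wild-type arrives with roughly 60% of β1-Ser108 autophosphorylated, masking sensitisation. C176S starts unphosphorylated there without phosphatase treatment and, unlike kinase-dead D141A, remains activatable.
2. Confirm that baseline by blotting, because the supporting evidence is thin.
3. Add ULK1 and MgATP, initially for 30 minutes. Verify pSer108 without pThr172, which would itself activate AMPK.
4. Compare activation by 10 mM salicylate with and without ULK1 treatment. Include an S108A control, because ULK1 has other AMPK targets.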